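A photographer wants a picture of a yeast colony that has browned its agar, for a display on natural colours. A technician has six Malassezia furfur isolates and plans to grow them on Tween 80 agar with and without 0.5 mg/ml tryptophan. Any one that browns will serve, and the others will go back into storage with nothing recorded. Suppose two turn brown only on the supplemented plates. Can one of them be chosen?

Only one browning isolate is needed, and nothing will be concluded about the rest. The procedure follows from that fact and from how the colour forms.

Visible browning requires an isolate able to convert tryptophan into pigment, together with a medium on which it does so. Colour that appears only with tryptophan shows that both conditions are met. A pale plate could mean that either is missing.

This ambiguity matters when isolates are compared. CBS14141 looks weak on plain Tween 80 agar at up to 0.5 mg/ml tryptophan, while browning dose-dependently on peptone-free modified Dixon or minimal agar. CBS1878 browns on all three, so one isolate's success cannot validate another's pale result. Comparisons therefore belong on one of the latter two media.

Here, the possible error is an overlooked producer, which costs nothing once another has been found. Incubate the planned plates at 30 °C, and compare each with its tryptophan-free partner on days 4 and 8. Both brown isolates would be true positives, so hand the photographer whichever makes the better picture.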